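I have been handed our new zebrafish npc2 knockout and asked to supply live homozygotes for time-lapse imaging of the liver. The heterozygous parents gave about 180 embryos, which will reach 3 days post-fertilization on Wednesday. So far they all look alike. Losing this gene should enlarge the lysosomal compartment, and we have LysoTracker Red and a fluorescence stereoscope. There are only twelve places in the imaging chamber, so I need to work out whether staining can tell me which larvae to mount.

The usual routine would be to stain, rinse and take the brightest fish straight away. Its weakness is that healthy larvae load with dye too. In the related npc1 null, freshly stained mutants are barely brighter than their siblings, and with three siblings per mutant, I could fill much of my chamber with the wrong fish.

What identifies npc1 mutants is how long they hold the dye. After about two hours in clean water, their olfactory placodes still glow while those of siblings have faded. Support for this is limited to one npc1 allele, so I must test it in npc2 before relying on it. Wednesday will be a pilot.

1. I will rinse the clutch twice in egg water, handling known wild types alongside it.
2. I will stain for one hour in darkness with 1 µM LysoTracker Red DND-99, then rinse three times.
3. I will leave the larvae in dye-free egg water, dark and at 28.5°C. Any useful contrast should develop here, and extra rinses cannot replace the time.
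4. At one, two and three hours, I will briefly anesthetize small groups in 0.16 mg/ml tricaine and score the paired placodes in front of the eyes. After each look, every larva gets rinsed and returned to its own numbered well.
5. I will trust a bright score only once the wild types have faded. If they have not, I will change the water and wait longer.
6. I will genotype both bright and dim larvae.

For each interval, purity is mutants picked divided by larvae picked, and recovery is mutants picked divided by all mutants. If about a quarter stay bright and both measures are good, I will use that interval on the imaging clutch. If no interval works, I will have to select by DNA.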